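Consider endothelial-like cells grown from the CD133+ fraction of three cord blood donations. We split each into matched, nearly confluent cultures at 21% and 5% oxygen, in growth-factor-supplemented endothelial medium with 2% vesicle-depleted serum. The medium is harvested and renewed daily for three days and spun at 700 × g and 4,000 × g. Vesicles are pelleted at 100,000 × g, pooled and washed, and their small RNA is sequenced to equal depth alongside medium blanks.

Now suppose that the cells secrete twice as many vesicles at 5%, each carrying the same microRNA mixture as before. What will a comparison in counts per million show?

I start with the denominator. Counts per million measure each microRNA's share of the library, so doubling every species doubles the total and cancels out.

Would background cancel too? Residual serum RNA stays roughly constant, so extra vesicles would dilute it. If it supplied, say, 10% of reads at 21% oxygen, it would supply about 5% at the lower level, lifting cell-derived microRNAs by only about 5%. Species coming mainly from serum could nearly halve, but depletion and washing limit them, and the blanks help me identify them.

I also wonder whether low oxygen could add material from dying cells. That would require substantially more death, yet 5% is close to physiological for endothelial cells, and these receive fresh growth factors daily. The clearing spins also remove cells and large debris. I see little reason to expect a distortion.

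So I expect essentially the same microRNA profile in both conditions, with log fold changes near zero apart from a few medium-derived species. The doubled secretion will be invisible. To detect it, I would count particles per cell or add a spike-in before extraction to samples representing equal cell numbers.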